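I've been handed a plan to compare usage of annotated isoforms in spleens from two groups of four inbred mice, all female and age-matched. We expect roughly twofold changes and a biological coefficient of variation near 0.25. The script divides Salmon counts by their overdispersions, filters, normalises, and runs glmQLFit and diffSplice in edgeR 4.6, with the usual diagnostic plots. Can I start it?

Age or sex could confound a spleen comparison, but both are matched. I do see corrected counts entering a usage test, and a correction can backfire when the receiving model expects something else.

That would require a mismatch such as satuRn, whose rankings can worsen after division, possibly through altered isoform shares. It needs raw counts, and finds little with four replicates anyway. DRIMSeq would gain almost nothing.

My recipient is edgeR, which benefits from division, as limma and DEXSeq do. This is also the sort of design in which the rewritten diffSplice has good power and controls false discoveries. I'll run the script unchanged. Results elsewhere are mixed, so I'll read its routine plots as always, looking for ambiguous transcripts on the dispersion trend and P-values that are flat away from zero.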